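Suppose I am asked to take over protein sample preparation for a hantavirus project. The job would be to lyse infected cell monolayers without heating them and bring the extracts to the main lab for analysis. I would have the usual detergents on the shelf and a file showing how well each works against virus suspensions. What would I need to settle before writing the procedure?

My instinct would be to pick SDS because it is the harshest. But hantavirus-infected monolayers can remain infectious after half an hour in unheated 1% SDS. The file cannot reassure me, since a reagent can succeed on suspensions and fail on cells. Viscous lysate might protect virus, but that is a guess, so I cannot count on shearing to fix it.

I will start with 0.5% NP-40 substitute, using 100 µl per drained monolayer of roughly 240,000 cells for 30 minutes at room temperature. That leaves Tula, Andes and Hantaan viruses undetectable in Vero E6 cells. I cannot assume that it covers more cells or a complete buffer, or that it suits our assay.

So I need triplicates of our heaviest infected sample, treated exactly as planned, cleared of detergent and cultured, with negatives passaged onward. I also need virus to grow from PBS-treated infected cells and from processed uninfected lysate given a small spike. One positive treated replicate sinks the procedure.

I will set aside over two weeks and release nothing before validation and biosafety approval.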